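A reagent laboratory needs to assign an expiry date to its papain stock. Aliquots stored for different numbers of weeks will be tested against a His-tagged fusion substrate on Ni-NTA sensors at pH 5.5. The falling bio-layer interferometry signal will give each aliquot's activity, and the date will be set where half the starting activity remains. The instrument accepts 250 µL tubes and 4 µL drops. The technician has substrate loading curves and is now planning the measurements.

**1. Why run the final wash and digestion in drops?** At this acidity, tagged substrate leaches from the sensor in tubes, whereas net loss essentially stops in drops.

**2. What would uncorrected tube slopes do to the date?** Leaching would pass for surviving activity, making the shelf life look too long.

**3. What sequence follows loading, and what baseline should appear?** Wash for 60 seconds in a tube, then 30 seconds in a fresh drop, and replace that drop with enzyme. The baseline should settle level. Supporting evidence is sparse, so verify this with an enzyme-free drop.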